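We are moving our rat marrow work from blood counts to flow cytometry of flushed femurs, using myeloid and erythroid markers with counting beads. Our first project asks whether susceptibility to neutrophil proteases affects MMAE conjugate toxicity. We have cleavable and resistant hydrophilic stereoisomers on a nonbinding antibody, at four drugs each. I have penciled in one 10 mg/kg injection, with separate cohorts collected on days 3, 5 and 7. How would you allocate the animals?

A quick result from those cohorts could wrongly clear the cleavable linker. However precise the cytometer, it cannot count damage that has yet to develop. The first week appears to be governed by hydrophobicity, which your pair shares, whereas the cost of cleavage seems to mount dose by dose.

Move the animals into one terminal cohort, with six each for vehicle and the two conjugates. Administer 10 mg/kg intravenously once weekly for four doses, starting on day 1, and collect on day 29. Flush one femur for absolute lineage counts. Fix the other with the sternum for myeloid and erythroid grading, which will also check your new assay.

Keep blood neutrophil and reticulocyte counts for the time course, sampling ahead of the day 8 and day 22 injections and at termination. Verify comparable antibody exposure. Judge the hypothesis on the final week: early agreement followed by greater depletion with the cleavable linker supports cumulative injury. Should both conjugates empty the marrow, repeat at a lower dose. The timing rests on little evidence, and even a clear result will not locate where cleavage happens.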